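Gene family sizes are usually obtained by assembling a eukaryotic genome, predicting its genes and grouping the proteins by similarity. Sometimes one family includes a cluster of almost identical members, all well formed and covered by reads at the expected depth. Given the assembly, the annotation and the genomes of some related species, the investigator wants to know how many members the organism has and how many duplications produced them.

Start with what a gene predictor sees. It annotates gene-like sequence regardless of origin. Suppose the host has H family members, and a large DNA virus carrying k similar genes is integrated N times. The annotation then reports about H + kN genes. Viral copies can have introns, intact frames and conserved motifs, and their depth is normal because they exist. Those checks therefore cannot separate the two terms. We need N, measured from the surrounding DNA.

1. An insertion brings its neighbors along. Align candidate flanks with each other and with known repeats and endogenous viruses. Similarity through adjacent genes may mark a larger element, so do not assume haplotypes.

2. Each copy samples the same element. Gather BLASTN matches, build a consensus and extend it stepwise to both termini, aiming for three supporting loci throughout. Allow for hundreds of kilobases, and retain host-like contigs.

3. Repetition alone does not establish a virus. Annotate the consensus, including spliced genes, and seek polymerase, capsid and envelope genes with protein and profile searches, as amino acid identity can be below 30%.

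4. Copies diverge with age. Map the consensus back, choose a cutoff from the observed identities, perhaps 95% for recent insertions, and intersect the matches with the candidates.

5. N copies of length L occupy a nonoverlapping length M, so N ≈ M/L. Each has two ends, so J element-host junctions give N ≈ J/2. Look for these in telomeric repeats too. A cluster of about kN genes is suggestive, but confirm that each lies inside the element.

6. Report virus-borne genes separately, exclude them from duplication and loss counts, and leave ambiguous fragments unresolved. Repeat for every species, because N varies, and assess the remainder for allelism and duplication.

This reasoning does not cover copies in ordinary host sequence, and old insertions may resist reconstruction. Evidence on how often counts are inflated is thin, so let the flanks decide in each genome.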